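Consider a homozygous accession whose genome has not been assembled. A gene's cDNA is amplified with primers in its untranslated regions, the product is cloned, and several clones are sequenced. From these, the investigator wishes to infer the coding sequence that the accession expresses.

Let duplicated first exons yield transcripts with abundances A and B, multiplying by factors a and b per cycle. After n cycles, the expected clone ratio is (A/B)(a/b)^n. If a/b is 1.1, thirty cycles distort the ratio about seventeenfold, however many clones are read.

When the 5′ UTRs differ, a/b can depend on the forward primer, whereas A/B cannot. Changing that primer can therefore expose the distortion. Hence, amplify every accession from the outset with two non-overlapping forward primers separately, holding the reverse primer fixed, and resolve disagreements by sequencing the genomic copies before choosing.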